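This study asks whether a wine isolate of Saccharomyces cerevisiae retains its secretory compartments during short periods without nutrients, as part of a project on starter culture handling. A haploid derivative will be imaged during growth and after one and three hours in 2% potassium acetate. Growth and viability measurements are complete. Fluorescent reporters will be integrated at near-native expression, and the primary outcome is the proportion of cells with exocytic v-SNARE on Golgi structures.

We will base the outcome on GFP-Snc2, driven by the SED5 promoter at its own locus, paired with Drs2-3xmCherry. The customary reporter, Snc1, disperses in acetate at this expression level and would suggest that compartments had vanished, while Snc2 keeps labeling enlarged trans-Golgi puncta. Drs2 spans the membrane, so it avoids the release that can affect peripheral markers. We will score foci per channel, then the proportion of cells with coincident foci. Because this behavior is established in just one background, an identically tagged Snc1 strain will test it in our isolate.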